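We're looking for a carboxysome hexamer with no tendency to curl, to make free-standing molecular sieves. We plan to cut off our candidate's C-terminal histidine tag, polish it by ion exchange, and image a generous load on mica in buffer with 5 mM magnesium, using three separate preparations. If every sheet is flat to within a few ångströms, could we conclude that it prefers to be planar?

The result you hope for is also the shape of your substrate. A compliant film stuck to a level surface can end up level whether or not it would curl on release, and repeating the measurement only repeats the constraint.

In your design, magnesium helps hold untagged hexamers directly against the mica. This can give flat sheets even from a protein that otherwise forms dishes, probably because adhesion pulls the rims down. You could conclude that your candidate makes sheets, but calling them naturally planar might commit you to a sieve that curls.

Give it a chance to bend by imaging it with the tag and linker still attached as a flexible mooring. Use 50–100 ng in MES at pH 6.5, so that the histidines attract the mica, and leave out magnesium. Check that isolated islands stand a little higher than the protein's own thickness, then profile them. Raised rims would count against the candidate. If the tethered islands stay flat, as some proteins do, you have much better grounds for trying it unsupported.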